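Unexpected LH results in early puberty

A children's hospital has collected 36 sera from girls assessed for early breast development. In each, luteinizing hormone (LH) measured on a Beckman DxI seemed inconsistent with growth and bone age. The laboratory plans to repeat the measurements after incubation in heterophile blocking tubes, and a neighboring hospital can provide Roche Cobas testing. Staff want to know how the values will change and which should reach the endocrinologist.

A hasty report would label the treated value "corrected LH" and could thereby place a prepubertal child in the pubertal range. On this assay, the tubes themselves can generate high readings. Most sera change little, but perhaps a quarter may double or more, and a few may rise tenfold to fortyfold. The same treated sera stay essentially stable on Cobas. The suspected, unproven explanation is that mouse antibodies in the blocker interact with goat anti-mouse complexes on the Beckman particles.

Begin by checking the assay insert for anti-mouse components. Where they are listed, make testing on another platform the first investigation.

To evaluate the tubes, divide each serum into untreated and treated aliquots and measure both on each analyzer. Process several interference-free controls identically, since a lone control may happen to escape the effect.

Next, calculate every treated/untreated ratio and plot the ratios logarithmically. Give their median and range, together with the fractions that doubled or halved. Apply a Wilcoxon signed-rank test, remembering that neither a modest median nor a nonsignificant result rules out huge individual errors.

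Obtain the coefficient of variation (CV) from replicates and flag changes greater than about 2.8 × CV. With a CV of 6%, the limit is about 17%. Establish the ordinary difference between platforms from untreated pairs, as Beckman may read roughly a fifth lower.

Then examine each flagged child. An increase found only on Beckman suggests a tube artifact and must not be issued as corrected LH. A decrease into agreement with Cobas supports real interference. If untreated results disagree, continue investigating even when blocking raised the value or did nothing. Ask the manufacturer about blockers for interference against goat antibodies or the alkaline phosphatase label.

These expectations rest on limited evidence from one tube product and clinically suspicious sera. Test other products and populations locally before assuming similar behavior.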